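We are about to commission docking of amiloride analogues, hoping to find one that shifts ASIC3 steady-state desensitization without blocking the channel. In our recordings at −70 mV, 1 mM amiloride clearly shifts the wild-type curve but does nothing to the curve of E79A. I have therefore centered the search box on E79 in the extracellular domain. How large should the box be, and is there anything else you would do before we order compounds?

Include the outer pore, and postpone ordering until you have compared wild-type shifts at −70 and +50 mV in matched solutions. At each voltage, subtract the amiloride midpoint from a concurrent control. Expect the shift to nearly vanish as block weakens, which suggests, without proving, that your desired effect involves pore binding and may be hard to separate from block. Assess slowed decay separately, because it persists at positive voltage. E79A substantially alters drug-free desensitization, so its insensitivity could reflect disturbed gating and cannot justify your box.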